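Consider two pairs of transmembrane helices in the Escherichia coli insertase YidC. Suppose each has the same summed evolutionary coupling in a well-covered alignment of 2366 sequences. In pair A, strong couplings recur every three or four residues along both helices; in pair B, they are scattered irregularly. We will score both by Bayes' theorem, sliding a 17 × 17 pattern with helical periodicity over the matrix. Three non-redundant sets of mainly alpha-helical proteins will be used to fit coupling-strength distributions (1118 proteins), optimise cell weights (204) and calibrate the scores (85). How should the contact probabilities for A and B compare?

If I imagine this ranking turning out wrong, my first suspect is that the cell weights learned quirks of the 204 optimisation proteins. To reverse the comparison, though, those quirks would have to favour irregular couplings over helical ones. The periodicity comes from geometry: at about 3.6 residues per turn, positions three or four apart share a face. A different training set should shift the weights modestly, and calibration on 85 separate proteins limits overconfidence. I would expect the exact probabilities to move, but hardly their order.

What could calibration miss about YidC itself? Pair B might touch over only a short crossing or contain a kink, giving a real contact that fits the pattern poorly. That limits how I interpret a low score, but a short interface should still produce clustered couplings. Irregular scatter more readily suggests noise or indirect correlation. Conversely, noise is unlikely to mimic periodicity along both helices of A in a well-covered alignment of 2366 sequences.

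I therefore expect A to receive the higher contact probability. Its strong couplings coincide with the heavily weighted cells in one register, while many of B's fall outside them. Equal sums do not imply equal evidence, although the size of the gap requires the actual scores and B is not proven to lack contact.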